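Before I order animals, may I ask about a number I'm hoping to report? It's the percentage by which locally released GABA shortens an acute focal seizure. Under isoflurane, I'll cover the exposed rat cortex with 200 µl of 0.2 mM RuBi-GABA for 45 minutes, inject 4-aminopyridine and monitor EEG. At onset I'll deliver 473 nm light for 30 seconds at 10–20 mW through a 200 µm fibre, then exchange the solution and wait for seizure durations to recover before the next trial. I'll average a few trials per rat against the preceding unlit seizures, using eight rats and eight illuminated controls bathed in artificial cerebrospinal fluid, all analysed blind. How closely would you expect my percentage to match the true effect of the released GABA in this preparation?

The percentage will reflect released GABA provided that illumination does little else to the seizure and each unlit seizure is a fair baseline. Injury is one possible complication, since damaged cortex might sustain shorter seizures. The irradiance at the fibre tip is roughly 30–60 W/cm², but it falls quickly with spreading and scattering, and 30 seconds should warm a small region by roughly a few degrees at most. That is unlikely to destroy a seizure focus, and the illuminated controls will reveal any appreciable effect of light alone.

Those controls do not contain ruthenium photoproducts. However, exposure to these is brief, local and submillimolar, and the solution is then exchanged. To account for much of the shortening, toxicity would have to disable a substantial part of the focus within seconds, yet disappear before the next trial. Cell death cannot do that. Recovery of seizure duration does not exclude minor histological damage, but it does argue strongly against damage large enough to bias this measurement.

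Baseline drift is the other consideration, because 4-aminopyridine gradually disperses and GABA could linger. Pairing adjacent seizures leaves little time for drift, waiting for recovery limits carry-over, and the controls show how much consecutive seizures change anyway. The intact cage is present during both members of each pair, so any modest effect it has in the dark is largely shared.

The reported percentage should therefore match the true effect in this preparation reasonably closely, with ordinary seizure variability contributing more error than any of these biases. As a rough illustration, a between-rat standard deviation of 15 percentage points would give a 95% interval of about ±13 points with eight rats. The plan can proceed, with fresh RuBi-GABA restored at each exchange and the result reported beside the change in illuminated controls, which should be near zero.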